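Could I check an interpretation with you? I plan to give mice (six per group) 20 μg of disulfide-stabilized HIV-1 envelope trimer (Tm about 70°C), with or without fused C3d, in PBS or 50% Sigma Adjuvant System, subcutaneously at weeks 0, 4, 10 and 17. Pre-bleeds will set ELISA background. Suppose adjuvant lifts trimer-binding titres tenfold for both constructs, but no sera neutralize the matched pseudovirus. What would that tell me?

Let's follow the trimer from the tube to the neutralization number. It first meets an oil-in-water emulsion, where it could adsorb to droplets and partly unfold, and a Tm measured in buffer doesn't exclude that. To explain a complete lack of neutralization, however, most of the dose would have to lose its native shape. That seems unlikely for a disulfide-stabilized, heavily glycosylated protein mixed with surfactant-coated droplets at only about 1% oil. Some will also be degraded in tissue, but four 20 μg doses should deliver ample intact antigen.

In the lymph node, B cells respond to whatever is accessible. Glycans hide much of the surface, whereas the soluble trimer has a bare base that is inaccessible on a virion. Mice tend to respond strongly to that base and poorly to the shielded neutralizing sites, so much of the response can be diverted even when the immunogen is perfectly folded.

The serum then goes into two assays that count different fractions of it. ELISA detects antibodies to the base, any shared tag, and internal surfaces exposed by coating. Pre-bleeds don't subtract these, because they are induced by immunization. The pseudovirus registers only antibodies that bind functional spikes well enough to block entry. This gap is easily large enough to give a tenfold ELISA rise with no neutralization, especially against a tier 2 virus.

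Your result would therefore show that the adjuvant boosts binding antibody to both constructs, while neither regimen yields detectable autologous neutralization at the lowest serum dilution tested. Provided a known neutralizing antibody works in the assay, the likeliest reading is an ordinary mouse response dominated by non-neutralizing epitopes. It wouldn't show that the adjuvant damaged the trimer, or that C3d is inactive, which you should judge from fused versus unfused titres within each formulation. Competition ELISA with a base-specific antibody would help locate the response, and rabbits would be a better test of neutralizing potential.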